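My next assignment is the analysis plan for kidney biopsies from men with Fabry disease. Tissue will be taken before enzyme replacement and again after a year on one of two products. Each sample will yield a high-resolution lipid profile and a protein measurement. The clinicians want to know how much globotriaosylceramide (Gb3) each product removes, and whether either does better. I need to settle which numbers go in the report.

One Gb3 figure per biopsy could conceal a pool that does not respond. In male Fabry mice, eight weeks of enzyme at 0.3 to 1 mg/kg reduces non-hydroxylated kidney Gb3 but spares the forms bearing one or two extra hydroxyls, leaving around half the total. Such a pool makes treatments look more alike. Neither human kidney nor a year of therapy is established to behave that way, so I have to look.

I will assign the three classes by accurate mass, at 15.9949 Da per added hydroxyl, quantify against an internal standard, and correct for protein. With no saline group, I will express each class and the total against the patient's own starting biopsy. I will also calculate what share of the remainder each class holds, and check the pattern across chain lengths and unsaturation.

If hydroxylated Gb3 proves minor or falls in parallel, the total will serve. If it is abundant and steady, it gets its own rows, and I will first try the product comparison on the non-hydroxylated sum, next to the total.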